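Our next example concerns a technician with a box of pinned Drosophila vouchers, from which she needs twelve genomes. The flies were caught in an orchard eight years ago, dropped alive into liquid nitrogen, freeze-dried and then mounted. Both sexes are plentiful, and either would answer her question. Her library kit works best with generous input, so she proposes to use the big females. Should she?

Notice that these flies went straight from life to liquid nitrogen and were dried while frozen. With tiny insects air-dried a century ago, I would steer you toward males. There, preservation seems to beat mass, perhaps because bigger bodies decay longer while drying, and even a milligram can suffice. Labs disagree on that pattern, so you would test it with shallow sequencing.

But her flies never lay around damp and dead, so more tissue should simply mean more DNA. She should take the females, measure the extracts and make her libraries as usual.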